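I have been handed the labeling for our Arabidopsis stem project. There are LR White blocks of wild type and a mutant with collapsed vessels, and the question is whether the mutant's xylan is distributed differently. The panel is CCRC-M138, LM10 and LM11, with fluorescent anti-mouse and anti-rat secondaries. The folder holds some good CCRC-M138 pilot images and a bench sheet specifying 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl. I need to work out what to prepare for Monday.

Normally I would make one bottle of buffer for everything, but 500 mM NaCl can make LM antibodies bind inconsistently. I could end up calling a patchy slide a xylan defect. The pilot images cannot reassure me, since they only show that a CCRC antibody tolerates the salt.

So I need two bottles of the phosphate buffer and separate slides. CCRC-M138 keeps its 29.2 g/L NaCl. LM10 and LM11 get 5.84 g/L, or 100 mM, for every wash and for diluting the anti-rat secondary. I must remember that diluent, because the bound primary sits in it for the whole incubation. I will match the block and primary diluent as a precaution, treat both genotypes identically and record the buffers.

This advice rests on one laboratory's experience, so if labeling looks weak I will compare adjacent sections at both concentrations before ordering another secondary. Reagents, timing and exposure will be identical, with positive tissue and no-primary controls in each buffer. Specific signal that returns at 100 mM would tell me salt was limiting.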